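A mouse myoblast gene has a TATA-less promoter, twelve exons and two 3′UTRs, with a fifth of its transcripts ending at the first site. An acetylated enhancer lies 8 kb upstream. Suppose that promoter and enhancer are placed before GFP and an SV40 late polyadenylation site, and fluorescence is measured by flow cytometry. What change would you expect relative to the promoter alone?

Model answer. The signal depends on successive steps, one of which has been handed to a highly efficient substitute. Where almost nothing is lost, a regulator has almost nothing to recover. SV40 ends nearly all transcripts, while this gene's first site is probably weak. Fluorescence should therefore rise if the enhancer stimulates transcription, but may stay flat if it aids cleavage, inviting a false verdict of inactivity.

Some enhancers do raise mature mRNA output through cleavage alone. The evidence is narrow, so in myoblasts this is a suspicion. To check it, build a second pair of reporters, with and without enhancer, replacing SV40 with about 100 bp around the proximal site. A processing enhancer should give a larger gain in this pair and reduce read-through past the site. Then delete the endogenous enhancer and measure both isoform proportions and total mRNA.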